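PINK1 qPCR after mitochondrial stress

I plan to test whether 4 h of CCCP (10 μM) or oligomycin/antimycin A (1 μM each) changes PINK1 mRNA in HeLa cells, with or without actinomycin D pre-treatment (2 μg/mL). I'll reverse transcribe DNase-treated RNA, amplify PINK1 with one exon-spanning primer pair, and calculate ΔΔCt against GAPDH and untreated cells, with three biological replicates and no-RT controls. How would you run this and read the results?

A rise in PINK1 mRNA that disappears with actinomycin D would indicate transcription-dependent induction, while a rise that persists would suggest stabilization of existing message. No change is also plausible, since PINK1 protein can accumulate without extra mRNA.

Run vehicle, CCCP and oligomycin/antimycin A, each with and without actinomycin D added 30–60 minutes earlier. Match DMSO, harvest together and reverse transcribe equal amounts of RNA. Confirm a single product, roughly 90–110% efficiency for both primer pairs and clean no-RT controls. Average technical replicates, do statistics on the biological ΔCt values, and report fold change as 2^(−ΔΔCt). Compare each stress plus actinomycin D with actinomycin D alone, since basal PINK1 message will decay once transcription stops.

What could undo this reading is a moving reference, because actinomycin D stops GAPDH transcription too. However, GAPDH mRNA is long-lived relative to this five-hour experiment, so any loss should amount to roughly a fraction of a cycle. That loss is also shared by the actinomycin D control and largely cancels. Four hours of mitochondrial stress is unlikely to shift GAPDH much either, as your raw Ct values will let you see.

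The straightforward reading holds: a reproducible change of around twofold or more reflects PINK1 mRNA, and its loss with actinomycin D means that it requires ongoing transcription.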